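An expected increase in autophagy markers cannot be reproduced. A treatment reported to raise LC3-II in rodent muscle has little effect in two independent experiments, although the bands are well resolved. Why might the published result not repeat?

Most likely, steady-state LC3-II is hiding the response, or your conditions differ from the original study. LC3-II is both made and degraded during autophagy, so flux can rise considerably with little change in the band. I would consider these causes in order:

- Feeding and timing may differ. Fasted controls already have elevated autophagy, and a transient peak is easily missed. Match food withdrawal and harvest time, and sample an early and a late point.
- The treatment may not be reaching its target. Check dose, route and formulation, then confirm a direct readout, such as reduced phospho-S6 for an mTOR inhibitor.
- The muscle or animals may differ. Tibialis anterior and soleus can respond differently, as can different ages, sexes and strains.
- The published effect may be overestimated, particularly if it came from a few animals or only an LC3-II/LC3-I ratio.

Start by probing existing lysates for target engagement and p62, normalizing to total protein. Then compare vehicle and treatment, each with and without colchicine (in mice, 0.4 mg/kg/day IP for two days), and include 24-hour fasted groups, also with and without colchicine, as a positive control. Greater colchicine-dependent accumulation with treatment indicates increased flux. Colchicine usually raises LC3-II in fed mice, but not in every lab, so check this in your controls first. If it does not, basal flux is unresolved, and raising the dose is unsafe.

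Ask the authors for their exact protocol too. If the target is engaged and the controls work but flux is unchanged in an adequately powered experiment, report that the effect does not hold under your conditions.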